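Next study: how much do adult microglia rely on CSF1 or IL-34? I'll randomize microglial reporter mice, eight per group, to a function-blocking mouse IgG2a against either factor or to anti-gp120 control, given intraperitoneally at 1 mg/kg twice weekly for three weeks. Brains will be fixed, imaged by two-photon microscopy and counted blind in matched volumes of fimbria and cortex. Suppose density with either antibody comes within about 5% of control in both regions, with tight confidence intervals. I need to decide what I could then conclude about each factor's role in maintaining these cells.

My count responds to the number of surviving reporter-positive cells, which will fall only if ligand is neutralized inside the brain. If the antibodies never reached a useful concentration there, I would see control density with tight intervals, exactly as if neither factor mattered.

So how much arrives? At 1 mg/kg, I estimate plasma levels of roughly 100 nM. An intact blood-brain barrier leaves brain IgG at around 0.1% of that, or roughly 0.1 nM. That is near or below the affinity of many good antibodies, and these must continuously compete with a high-affinity receptor for locally produced ligand. I probably need tens of times more. Three weeks is long enough for effective CSF1R blockade to deplete microglia, but it won't make up for low exposure.

Could one ligand compensate for the other? Partly, since they share CSF1R. However, cortical microglia lean heavily on IL-34 and white matter microglia on CSF1, so complete compensation in both regions is less likely than underdosing.

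I could conclude only that this regimen leaves density unchanged, and nothing about either factor being dispensable. I would first run a dose series up to roughly 60 to 100 mg/kg with matched control IgG, adding a combined-antibody arm and a brain-penetrant CSF1R inhibitor to confirm that depletion is detectable. I would also measure antibody in perfused brain, since peripheral macrophage loss wouldn't establish brain exposure. With adequate blockade, I expect anti-IL-34 to deplete mainly cortex and anti-CSF1 mainly fimbria.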